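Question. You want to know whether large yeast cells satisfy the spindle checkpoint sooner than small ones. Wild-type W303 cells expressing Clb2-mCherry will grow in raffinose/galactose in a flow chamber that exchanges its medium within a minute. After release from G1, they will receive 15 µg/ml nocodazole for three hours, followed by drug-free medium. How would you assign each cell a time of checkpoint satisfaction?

Model answer. Uneven drug removal should hardly blur the starting time, since the chamber clears within a minute.

The difficulty lies in timing a gradual repair, when the handiest marker reports only that the cell has moved on. If unfinished work generates the signal to wait, that signal can fade as the work proceeds, and fail before it is done.

Here kinetochores take up to an hour to reattach. As the unattached ones dwindle, random fluctuations probably suffice to activate APC/C. Timing Clb2 loss would credit some cells with a quick recovery that they hadn't made, and an effect of size on escape could pass for an effect on attachment.

Clb2 decline therefore cannot define satisfaction. After this treatment, expect more than half of the cells that fully degrade Clb2 to start with Mad2 still at kinetochores. I would add Mad2-GFP and film both channels from G1, taking about eleven Mad2 planes 0.3 µm apart. I would set the localization threshold at 1.1 times the highest G1 value, and score each cell when its sustained Clb2 decline begins. Cells above threshold count as slipping, and only those below it receive a satisfaction time for comparison with size.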